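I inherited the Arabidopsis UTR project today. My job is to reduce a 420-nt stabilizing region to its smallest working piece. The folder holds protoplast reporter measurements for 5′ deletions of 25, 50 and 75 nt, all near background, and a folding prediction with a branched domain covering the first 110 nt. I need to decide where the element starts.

Each deletion leaves some of that domain attached. The leftovers could be mispairing with the core, so I can't call the missing bases essential, and repeating these constructs won't help. I'll remove 115, 122 and 130 nt to clear the domain, then take out the next one too. My start point will come from the shortest construct that reliably works, however many longer ones fail. I'll stop once deeper cuts, including another whole domain, stay dead. Recovery isn't guaranteed, and without it I'll keep the present start.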